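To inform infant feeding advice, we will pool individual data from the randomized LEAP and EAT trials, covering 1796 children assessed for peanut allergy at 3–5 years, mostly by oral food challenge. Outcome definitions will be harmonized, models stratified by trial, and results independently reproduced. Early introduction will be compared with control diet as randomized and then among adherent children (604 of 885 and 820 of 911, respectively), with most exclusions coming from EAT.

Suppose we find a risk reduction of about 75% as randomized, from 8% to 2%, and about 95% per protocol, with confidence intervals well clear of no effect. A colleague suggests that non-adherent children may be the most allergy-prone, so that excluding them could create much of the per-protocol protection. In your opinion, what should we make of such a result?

Exclusions are lopsided: 32% of the early-introduction group against 10% of controls. Children who react to peanut may stop eating it, so removing them could flatter the per-protocol estimate. However, the randomized comparison retains these children and already shows a fall from 8% to 2%. Selection could explain some or all of the step from 75% to 95%, as could greater benefit from actually eating peanut, but it cannot create the first 75%. Most of the protection therefore stands whether or not your colleague is right about who failed to adhere. The result supports advising early introduction, quoting roughly six fewer cases per hundred similar children, with 95% as a secondary, possibly optimistic, estimate.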